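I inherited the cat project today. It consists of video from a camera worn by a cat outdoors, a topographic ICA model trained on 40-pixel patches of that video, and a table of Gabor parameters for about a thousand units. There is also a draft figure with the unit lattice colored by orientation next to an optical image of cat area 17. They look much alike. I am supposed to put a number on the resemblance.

The two panels may not have comparable axes. Moving across area 17 means moving smoothly across the visual field. Moving across the lattice means following energy correlations, which preserve position only locally. Two remote lattice domains could be looking at the same pixels at right angles to each other. A coverage score would miss that, since scrambling gives excellent coverage.

So my main job is to redraw the model in visual space. I will discard fits with mean absolute error over 12.5% of the filter's range, then put a dot at each survivor's fitted center, with a cyclic hue for orientation modulo 180°. I won't smooth it. The lattice stays only as a comparison panel.

For the number, I will sort units into four equal orientation ranges, then repeat with five and six. A class with M members gets a histogram of its centers over B equal spatial bins, with B about M. With p as the fraction in each bin, its divergence from regular spacing is D = Σ p log(pB), counting empty bins as zero. I will rank that against D from 10,000 draws of M uniform random points over the same area.

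If it lands mid-distribution, I have no detectable domains. If it lands in the bottom 5%, similar orientations are more evenly dispersed than chance. Either undermines the draft figure. A large D might only mean that all the centers bunch together, so I will also permute orientations while holding the centers fixed. To be sure a negative means something, I will plant artificial domains with our unit count, field size and realistic scatter, and see whether I recover them.

I expect salt-and-pepper, though that expectation rests on a narrow range of images and lacks a matching test on animal recordings. Our video needs its own check. Spacing and pinwheel comparisons wait until domains show up among the dots.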